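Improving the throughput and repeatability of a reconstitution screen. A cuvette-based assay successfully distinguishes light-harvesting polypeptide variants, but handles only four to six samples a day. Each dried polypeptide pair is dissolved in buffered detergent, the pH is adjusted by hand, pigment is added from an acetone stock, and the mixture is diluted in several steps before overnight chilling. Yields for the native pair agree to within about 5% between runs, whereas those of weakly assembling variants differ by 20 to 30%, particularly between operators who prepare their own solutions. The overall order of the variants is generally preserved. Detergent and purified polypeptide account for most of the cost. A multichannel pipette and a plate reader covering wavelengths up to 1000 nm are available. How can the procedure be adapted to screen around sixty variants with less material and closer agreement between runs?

Move to 96-well plates with shared stocks and one fixed dilution schedule. The scatter probably reflects small differences in detergent concentration, pH and temperature, which strongly affect weak variants while the native pair remains almost fully assembled. Ionic strength may contribute too, since adjusting pH by hand adds variable salt, which can suppress weak LH1 assembly.

Prepare one batch of detergent in buffer of low ionic strength, such as 50 mM Tris, pH 8.5 (435 mg base and 221 mg hydrochloride per 100 mL), checking that it neutralises residual acid in the peptides. Avoid manual pH adjustment, added salt and phosphate, which raise ionic strength. Quantify peptides by absorbance at 280 nm and dry single-use aliquots. Keep your other final concentrations, but scale to 100 to 150 µL in half-area plates, which preserve much of the path length. Add pigment as a fresh premix in detergent, because small acetone volumes pipette poorly, and keep final acetone constant. Work in dim light, reverse pipette to avoid bubbles, seal, and chill for a fixed time.

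Sixty variants in triplicate fit on three plates. Put one replicate on each, varying positions, with native, weak-variant and pigment-only controls. Read the ratio of assembled to unassembled pigment bands after baseline subtraction. Unless the reader cools, read just those wavelengths and a baseline straight from a cold block, watching for condensation.

First have two operators compare six known variants against the cuvette assay. Include a weak variant with and without 50 mM NaCl, since the native pair may not reveal a salt problem. If plate yields are low, try assembling in glass vials or restoring direct pigment addition. Retest close rankings at two or three detergent concentrations.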